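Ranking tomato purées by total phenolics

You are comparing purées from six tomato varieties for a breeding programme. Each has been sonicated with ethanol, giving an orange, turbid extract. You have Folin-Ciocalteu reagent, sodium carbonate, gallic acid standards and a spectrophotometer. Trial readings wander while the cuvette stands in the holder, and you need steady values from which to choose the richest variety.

A ranking made by quickly clearing the extracts could understate every variety and put them in the wrong order. Drifting pulp does scatter light, but it can also retain reactive compounds after sonication. These probably contribute colour if the reagent reaches them, so remove the pulp after the reaction.

1. Resuspend each extract immediately before every dilution or transfer.
2. Add Folin reagent and carbonate to the turbid aliquot according to your usual recipe, and allow the full incubation. Stagger the tubes so that slow filtration does not make reaction times unequal.
3. Pass the reacted mixture through 0.22 μm Nylon 66 and read promptly at 760 nm.
4. Take standards and reagent blanks through the same steps.
5. Calculate gallic acid equivalents as dilution factor × (blank-corrected absorbance − intercept) / slope.

In cloudy juice, clearing beforehand can cost roughly a fifth to a third of the Folin value. A hard spin is no remedy, since it also discards the solids and can lose at least as much as a filter. The loss varies among samples, which rules out a fixed correction.

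That estimate has a narrow basis and may not hold for tomato. Split some thick and thin extracts, clarify one portion before reaction and the other afterwards, and calculate the percentage shortfall as 100 × (1 − before / after). Also compare filtered and unfiltered reacted standards for dye binding, read a filtered sample blank without colour reagent, and confirm that two dilutions agree.

If the shortfall is negligible, you may clarify first. If workload forces that order, use a low-speed spin and filtration throughout, and label the values as the clarified fraction. In either case, tomato ascorbate also reduces Folin reagent, so the response is not wholly phenolic.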